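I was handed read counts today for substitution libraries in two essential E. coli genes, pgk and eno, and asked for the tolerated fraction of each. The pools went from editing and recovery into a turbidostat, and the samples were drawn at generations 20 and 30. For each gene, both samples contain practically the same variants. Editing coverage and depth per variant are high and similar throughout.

I will divide the substitutions detected at generation 30 by the number designed, gene by gene. Is presence enough here? It would mislead me just after recovery, when defective variants can still be hanging on and each gene sheds them at its own pace. But these pools had already grown for 20 generations, and another ten removed practically nothing from either one. There is no continuing dropout to wait for, so more culturing would add little. I can use the counts I have and send back the two fractions.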